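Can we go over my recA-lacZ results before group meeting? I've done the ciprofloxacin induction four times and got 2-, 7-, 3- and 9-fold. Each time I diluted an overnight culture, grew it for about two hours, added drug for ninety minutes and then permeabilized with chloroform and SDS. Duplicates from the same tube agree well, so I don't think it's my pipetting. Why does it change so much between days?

My best bet is that the cultures are in different growth states when the drug goes in. Two hours after dilution, density depends on the overnight's age and the lag, and ciprofloxacin induces SOS most strongly in actively replicating cells. Your duplicates only show that the assay is repeatable within a tube.

Before the meeting, plot the induced and uninduced Miller units separately for each day, alongside any ODs you recorded. Then consider these in order:

1. Growth state varied. Suspect this if induction tracks starting OD. Start from a fresh colony, dilute the overnight at least 1:200, and dose at a fixed OD600 of about 0.2. Split that culture into treated and untreated flasks with identical aeration.
2. The baseline moved. If induced values are steady, the denominator is causing the spread. The untreated culture may be leaving exponential phase during those ninety minutes, so keep it below about 0.6 by diluting with warm medium. Time the reactions to give an A420 of roughly 0.2 to 0.8, and spin out debris before reading.
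3. The effective dose varied. Near the MIC, small changes matter a lot. Use single-use aliquots of one stock, dissolved in dilute acid and protected from light, and one batch of medium, since pH and magnesium affect potency. Run about 0.25, 0.5, 1, 2 and 4 times the MIC once, and choose a dose where the response levels off.
4. Normalization is adding noise. Ciprofloxacin causes filamentation and sometimes lysis, which distort OD. If the treated ODs are erratic, look under the microscope and normalize to protein, or harvest at 60 minutes.

If it still varies, include a fixed mitomycin C dose each day. Parallel swings implicate the culture or assay, while steady mitomycin results implicate the ciprofloxacin.

For group meeting, show all four points and say that recA was induced every time, about fourfold by geometric mean, with the magnitude still to be pinned down.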